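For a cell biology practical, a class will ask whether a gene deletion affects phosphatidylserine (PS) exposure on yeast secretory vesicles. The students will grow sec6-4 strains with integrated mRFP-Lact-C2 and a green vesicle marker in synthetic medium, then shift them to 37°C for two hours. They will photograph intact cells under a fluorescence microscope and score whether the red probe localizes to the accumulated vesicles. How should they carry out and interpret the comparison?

The images arise because the sec6-4 block stops secretory vesicles from fusing with the plasma membrane at 37°C. Vesicles pile up inside the cell, and Lact-C2 in the cytosol binds PS on their outward-facing surface. The cluster then appears red against the surrounding cytoplasm.

**1. Does growth in synthetic medium undermine this readout?**

It does not. Synthetic SD medium causes trouble when low-density vesicles are isolated and their fluorescence is measured per phospholipid. In that assay, material from PS-free cho1Δ cells gives about two-thirds of the parental signal. The class is looking at intact cells, where deleting CHO1 abolishes the vesicle signal even in synthetic medium. Probe localization can therefore be interpreted in the normal way.

**2. What steps should the students follow?**

First, they should grow the parent and mutant to a similar density in the same medium and give both the same two-hour shift. Second, they should mount the cells and image promptly, keeping them warm so that secretion does not resume. Third, they should record both color channels with the same settings for every strain, avoiding saturated pixels. Fourth, they should locate vesicle clusters using the green marker and, without knowing the strain, score whether the red probe is concentrated there. Finally, they should divide the number of cells with red clusters by the number with identifiable clusters, and compare that fraction between strains across independent cultures.

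**3. What may they conclude from the pattern?**

Red enrichment at a cluster indicates PS exposed to the cytosol. If the mutant expresses the probe and accumulates vesicles but consistently lacks that enrichment, its vesicles have reduced PS exposure. A cell with no vesicle cluster says nothing about vesicle PS, which is why the green marker is examined first. The students should keep their synthetic medium and compare the localization scores directly, as planned.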